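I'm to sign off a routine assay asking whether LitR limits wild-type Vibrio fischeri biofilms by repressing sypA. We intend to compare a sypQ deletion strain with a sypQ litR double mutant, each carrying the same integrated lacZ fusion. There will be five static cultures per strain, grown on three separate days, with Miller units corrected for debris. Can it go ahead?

The strains differ by one gene, which looks tidy. But neither is the organism we want to describe, and I'm assuming that their common background is inert. Engineered stocks often aren't, and their peculiarities end up in our conclusions. I remember that E. coli K-12, seemingly a blank host because it makes no O-antigen sugar, retains genes from that pathway which can hinder attachment of foreign sugars to proteins.

We also have a broken sugar pathway, although I can't assume a common mechanism. What is known, on slim evidence, is that litR deletion about doubles sypA activity in static cells lacking sypQ, and hardly moves it in intact ones. The reason is unknown. We would probably get a reproducible difference and wrongly use it to explain normal biofilms.

I'll hold my signature until we add wild type and the litR single mutant, with matrix genes intact and the same reporter. All four will grow together in the medium, temperature and static conditions that give the phenotype. We'll break up the pellicles thoroughly before reading density. The intact pair supplies the reported fold change and absolute difference, and the original pair tells us only whether litR and sypQ interact.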